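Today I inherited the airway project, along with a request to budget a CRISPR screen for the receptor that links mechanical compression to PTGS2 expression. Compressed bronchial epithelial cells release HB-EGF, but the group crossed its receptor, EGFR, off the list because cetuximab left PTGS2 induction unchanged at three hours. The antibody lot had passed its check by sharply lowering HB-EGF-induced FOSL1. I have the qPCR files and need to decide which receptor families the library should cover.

Most people would start by listing the remaining receptors, trusting FOSL1 as proof that EGFR was silenced. But a transcript that needs plenty of ligand can drop tenfold while one that needs a trace stays at its ceiling. I do not know which kind PTGS2 is, so my library might omit the very receptor we want.

I will budget a pilot first. It begins with an HB-EGF dilution series, read for both genes at three hours and extended until PTGS2 induction disappears. On the FOSL1 curve, I can convert the antibody-treated value into an equivalent ligand dose. If that dose sits on the PTGS2 plateau, our old negative says nothing about dependence.

For a starting antibody concentration B, I will use effective ligand = L/(1 + B/K), with L the HB-EGF concentration and K the antibody's dissociation constant, aiming for the bottom of the PTGS2 curve. Simple competition is only an approximation for an antibody, so the cells must settle the dose.

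That makes the next plate the decisive one. I will fix HB-EGF at a level that fully induces PTGS2 and covers plausible local exposure, then raise cetuximab until PTGS2 stays near baseline in healthy cells.

At that dose I will compare vehicle, compression and HB-EGF, each with and without antibody. Alongside, I will knock down HB-EGF and measure its protein in cells and medium, remembering that a small remainder may be sufficient. An effect of knockdown alone could reflect weak blockade, action inside the cell or an off-target effect.

EGFR comes off the list only if the antibody stops HB-EGF from inducing PTGS2 and leaves the compression response intact. If that control fails, EGFR stays in the library, and my proposal will say that we have not demonstrated enough inhibition to exclude it.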